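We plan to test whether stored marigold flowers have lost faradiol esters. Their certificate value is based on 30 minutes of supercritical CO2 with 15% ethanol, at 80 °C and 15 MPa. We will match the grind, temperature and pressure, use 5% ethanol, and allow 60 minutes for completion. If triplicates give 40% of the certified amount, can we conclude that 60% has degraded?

Your calculation treats recovery as equal between two methods and lets only the flowers' content vary. Any error in the part held fixed will be reported as a change in the part left open. Dengue prevalence estimates probably go astray this way when they assume that patients' blood profiles transfer between hospitals, so that site differences get counted as disease.

Here, ester left in the vessel would be counted as ester destroyed. At your settings, 5% ethanol can plateau so low that an hour gives around 40% or less even from undamaged flowers. Other groups' findings are mixed, and a weaker fluid sometimes makes up most of the difference, so you need to check your material.

Collect timed fractions from the stored flowers at both ethanol levels for at least an hour, using a calibrated detector, and estimate each plateau separately. Extra time compensates only if the 5% curve itself climbs to meet the other. Re-extract its residue at 15%, where a fresh release would show incomplete extraction. Judge storage loss from the 30-minute yield under the certificate's own conditions.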